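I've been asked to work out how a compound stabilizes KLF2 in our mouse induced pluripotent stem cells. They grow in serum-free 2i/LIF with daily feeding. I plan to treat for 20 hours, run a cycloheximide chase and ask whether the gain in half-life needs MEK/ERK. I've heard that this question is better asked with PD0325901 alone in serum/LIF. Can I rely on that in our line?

Each half-life will come from cells fed at least 20 hours earlier, so it reflects signaling in old medium. In E14Tg2a embryonic stem cells, phospho-ERK returns after about 8 hours in serum-free 2i/LIF, and CHIR99021 raises it despite the MEK inhibitor. If I stayed in 2i, I could see stabilization and wrongly cross ERK off.

The remedy is solid in that line: 1 µM PD0325901 in serum/LIF holds phospho-ERK down through 24 hours and abolishes the Nanog autorepression that survives in 2i. For our reprogrammed cells it is only a good bet, especially as labs get differing results.

So I'll blot phospho-ERK and total ERK on one membrane, at 2 hours after feeding and at the end of the chase, comparing 2i with serum/LIF with and without PD0325901. If neither inhibitor medium holds, I'll try more PD0325901 or more frequent feeds and reblot.

I'll adapt cells for two passages to both serum media and compare compound with vehicle within each. I'll drop ERK from the mechanism only if stabilization survives with phospho-ERK suppressed throughout.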